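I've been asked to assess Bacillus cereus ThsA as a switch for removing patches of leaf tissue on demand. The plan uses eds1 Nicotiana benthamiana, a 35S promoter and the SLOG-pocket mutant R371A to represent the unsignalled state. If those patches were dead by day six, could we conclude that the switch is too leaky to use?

We would be judging the normal protein through a variant assumed to lack just one ability. But abilities share structure, and can go together. I remember that a mutation blocking self-association of an equine virus's Rev protein also misplaces it in the cell, so its failure overstates the need for self-association.

Our variant probably loses self-restraint, which the SLOG domain seems to provide along with sensing. R371A kills these leaves without a signal producer, whereas resting wild type only lowers NAD+ mildly. We could abandon a usable switch.

I'll handle R371A as a gain-of-function allele and measure leakiness with wild type alone. I'll run both beside catalytically dead N112A and empty vector, comparing protein and NAD+ at 40 hours, and death at days five to six.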